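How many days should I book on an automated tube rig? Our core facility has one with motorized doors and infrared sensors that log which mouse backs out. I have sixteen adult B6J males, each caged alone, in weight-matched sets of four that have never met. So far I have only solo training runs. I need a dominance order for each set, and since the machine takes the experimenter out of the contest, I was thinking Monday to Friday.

Book at least seven days, starting about a week later than you intended. Automation improves the recording, but your mice would still know each other only from moments in a tube. Expect such animals to keep reversing their results all week, probably because they have had no territory to contest.

Spend the intervening six days on home-cage visits. Every male hosts each of his three opponents once, for 30 to 60 minutes in dim red light, and otherwise lives alone. Time fleeing, avoidance, curling up and upright fending. If his total is A and his opponent's is B, a high A/(A+B) points to a low eventual rank. Attack counts and small weight differences are poor guides.

Then program two round robins a day, with the order flipped for the second. Trust a ranking once it survives four successive round robins and winners repeat clearly more often than the half expected by chance.

Labs have had mixed results with this, so check it on your rig. Sets given only tube sessions on the same dates would show whether the visits help.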